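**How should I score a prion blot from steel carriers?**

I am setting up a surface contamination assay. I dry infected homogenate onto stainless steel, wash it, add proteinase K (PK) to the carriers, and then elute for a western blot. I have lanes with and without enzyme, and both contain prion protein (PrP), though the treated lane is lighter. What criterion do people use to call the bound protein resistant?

Most people look for a 6–8 kDa downshift, but that can give false negatives when digestion happens on steel. Resistant PrP may just become fainter at the same height, which is easily mistaken for a failed digest.

Base the call on a comparison with identically prepared uninfected carriers. Run both carrier types and both free homogenates with and without PK, starting from 25 µg/mL for 30 minutes at 37°C with agitation. Add reducing sample buffer to the digest itself, heat for 10 minutes at 95°C, and blot equal carrier equivalents with a core antibody. Treat the extracts as infectious.

Both carrier types must show good signal before digestion. Afterwards, uninfected carriers and uninfected homogenate must be blank, while infected homogenate must shift normally. If so, whatever PrP remains on the infected carriers is resistant, moved or unmoved. If uninfected carriers do not clear, titrate the PK before calling anything.

The evidence covers few conditions, so check your own strain and surface with these controls. Yours might shift, and that would count too.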